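Anyone used to tracking tiny clots in mouse brains would assume that some will still be there the next day. In rats, I read, injected fibrin clots can block vessels and then vanish within a day, by an unknown route. An empty section tomorrow says little about the blockage today.

My general note is that when the body removes the evidence, looking late understates the event.

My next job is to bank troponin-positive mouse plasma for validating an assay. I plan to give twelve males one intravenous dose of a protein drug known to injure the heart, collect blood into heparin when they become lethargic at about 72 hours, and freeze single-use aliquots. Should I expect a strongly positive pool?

I too would be waiting days to collect something removable. The dose corresponds to the clot injection, circulating troponin to the clots, and my bleed to the next-day section. The pool could be nearly blank, and I might blame the assay. Troponin can be high in healthy-looking mice and normal in sick ones, probably because release has waned. The heart can remain damaged, though routine histology may not show it.

I can't borrow the rats' first-hours schedule, because this injury may take hours to start. Nor is the decline certain, since some labs lose the signal after 36 hours and others still see it at 48. I'll check with small groups at 24 and 48 hours, plus 6–8 if numbers allow, against time-matched vehicle controls. Then I'll bank plasma from whichever time gives a clear rise.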